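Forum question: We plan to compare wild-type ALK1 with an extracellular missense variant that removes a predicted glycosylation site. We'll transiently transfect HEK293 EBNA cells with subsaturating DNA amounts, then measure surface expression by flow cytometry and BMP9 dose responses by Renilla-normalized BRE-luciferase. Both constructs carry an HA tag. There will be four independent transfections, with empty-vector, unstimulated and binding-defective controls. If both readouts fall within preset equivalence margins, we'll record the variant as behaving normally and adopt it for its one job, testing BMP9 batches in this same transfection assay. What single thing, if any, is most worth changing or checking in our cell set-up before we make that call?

We want the missense change to be the only thing separating the two sets of wells, so we start with receptor dose. Two plasmid preparations can transfect differently, and excess receptor could hide a weak variant. But we are using subsaturating DNA, measuring surface expression and repeating the transfection four times, so a substantial mismatch should be visible. Losing a glycan could alter recognition by an ectodomain antibody, but detection through the shared HA tag largely avoids that, and signaling gives us a separate readout.

Next we consider the background. HEK293 cells have endogenous receptors, including ALK2, that can respond to higher BMP9 concentrations and might make a dead variant look active. Our empty-vector and binding-defective controls measure that contribution. Any serum in the medium can supply BMP9 and raise the baseline in cells carrying functional ALK1, which our unstimulated wells will reveal. BMP9 might also move the Renilla denominator, but to produce false equivalence it would have to do so differently for the two constructs, by just enough to cancel a signaling difference across the dose range. That is far-fetched.

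That leaves the glycan itself. The predicted site may be unoccupied in these cells, and endothelium, with its own glycosylation and abundant endoglin, might expose a defect we never see. This would matter if we were calling the variant benign in patients. However, its only job is to test BMP9 batches in the very cells and assay where we are comparing it. If it matches wild type there, the reason it matches has no bearing on that job.

We see little risk of a misleading call for this use, and nothing in the cell set-up needs changing or further checking. We go ahead and, if both readouts meet the margins, adopt the variant as behaving normally in this assay.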